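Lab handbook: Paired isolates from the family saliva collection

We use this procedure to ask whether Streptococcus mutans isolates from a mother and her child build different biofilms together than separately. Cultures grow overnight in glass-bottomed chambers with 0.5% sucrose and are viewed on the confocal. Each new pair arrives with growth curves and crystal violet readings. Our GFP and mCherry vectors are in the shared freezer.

1. Make green and red versions of both isolates before choosing colors. An mCherry construct can clump one isolate and leave another unaffected. Evidence on how often is lacking, so check every pair.
2. Grow all four and both parents separately, on at least three independent occasions, to establish normal variation.
3. Image five or more sites per chamber, with a common, spectrally separate counterstain and fluorescent dextran for glucan. Compare lawn versus clump form, coverage, clump size and thickness. This is the decisive check, because growth and biomass can match despite altered architecture.
4. Retire strains that consistently depart from their parent beyond replicate variation. Either color could be at fault.
5. Pair passing strains only, since averaging cannot cancel an artifact. If all pass, run both color assignments to confirm that patterns follow the isolate. Without a valid pair, switch reporter or vector.
6. Grow the pair singly and 1:1 at equal total inoculum. Measure height, volume per area and overlap, checking side views for layering. Use identically labeled single cultures as references, so that the label stays constant.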